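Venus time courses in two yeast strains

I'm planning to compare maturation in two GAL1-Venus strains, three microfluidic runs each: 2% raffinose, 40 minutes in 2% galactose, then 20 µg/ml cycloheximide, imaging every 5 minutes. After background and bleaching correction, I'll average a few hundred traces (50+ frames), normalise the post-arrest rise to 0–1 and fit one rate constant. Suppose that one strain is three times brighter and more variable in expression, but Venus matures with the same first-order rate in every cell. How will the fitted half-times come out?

Let's write down what one cell does once translation stops. It holds some mature Venus, M, and an immature pool, I, so its fluorescence is M + I(1 − exp(−kt)). Expression level and induction history set M and I, but leave k alone.

Could bright, variable cells distort our average? They carry more weight, but every trace has the same shape, so averaging just gives us the mean M plus the mean I times that same rising curve. Subtracting the starting value and normalising removes both amplitudes. Weighting would matter only if brighter cells had different kinetics, which we have ruled out by assumption.

Could we misjudge the plateau, especially in the dimmer strain? Fifty frames cover about four hours, many times a Venus half-time of roughly tens of minutes, and averaging hundreds of corrected traces should define the endpoint well.

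So we expect the same fitted half-time, ln 2 divided by k, in both strains, within run-to-run error. The brighter strain should have a larger raw rise and perhaps a cleaner curve, but the normalised curves should overlie each other.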